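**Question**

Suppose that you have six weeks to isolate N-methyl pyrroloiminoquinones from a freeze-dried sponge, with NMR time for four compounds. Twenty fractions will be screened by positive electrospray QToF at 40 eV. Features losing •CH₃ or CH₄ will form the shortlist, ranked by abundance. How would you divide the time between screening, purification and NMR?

**Model answer**

The whole schedule depends on inferring an intact structure from what energised molecules become. Energy supplied for one transformation can drive others, whose products pass for the expected ones. Thus hot thiolate, meant to strip methyl groups from a sulfur-bearing biaryl, can expel a sulfur and close a ring, giving a deceptively similar NMR pattern.

In this screen, collisions supply the energy. Even methyl-free pyrroloiminoquinones can lose •CH₃ and CH₄ at 40 eV, apparently because their core rearranges. All four NMR slots could therefore go to unmethylated compounds.

As those losses cannot establish N-methylation, I would spend week one rebuilding the shortlist. I would run makaluvamines I and A as methyl-free and N-methyl references, then assign each feature to its structural class. To qualify, it must match an N-methyl reference spectrum, or show an extra 14.0157 Da in both precursor and core fragments. Weeks two to five would go to purifying the four best candidates, and week six to locating their methyl groups by NMR.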